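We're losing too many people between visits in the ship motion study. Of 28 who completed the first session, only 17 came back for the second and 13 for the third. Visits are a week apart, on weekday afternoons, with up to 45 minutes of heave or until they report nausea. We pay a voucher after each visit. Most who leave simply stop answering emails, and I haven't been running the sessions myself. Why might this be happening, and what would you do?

My best bet is that people felt worse than they expected and don't want to repeat it. Nausea creates strong aversions, and ignoring an email is the easiest way to withdraw. Even mild nausea can become retching or vomiting within seconds, so some sessions may have ended worse than your records show. Repeated weekday afternoons are the next suspect, especially with no extra reward for finishing. Session handling could also matter, such as encouraging people to continue or hurrying their recovery.

Compare the 15 leavers with the 13 completers on peak sickness, time to stopping and operator. Sicker leavers point to aversion, similar scores to scheduling or pay, and clustering by operator to handling. Ask operators whether anyone retched or vomited, including after the motion stopped, and log this from now on. Sit in on two sessions, and send leavers an anonymous, one-question survey asking why they stopped.

Meanwhile, I'd seek an ethics amendment to stop at definite stomach awareness and add a modest completion bonus. Vomiting remains possible, so cover it at consent. Allow 20 to 30 minutes of paid recovery, check in the next day, book all visits at enrolment, offer evenings and send text reminders. Give operators a script for stopping. If losses continue, consider two visits or a single-session, between-subject design.

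Your completers may well be the more resistant people, so keep the leavers' data in a mixed model, or a survival model for time to nausea, and account for any change in stopping rule. Until retention improves, budget for about two recruits per completer.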